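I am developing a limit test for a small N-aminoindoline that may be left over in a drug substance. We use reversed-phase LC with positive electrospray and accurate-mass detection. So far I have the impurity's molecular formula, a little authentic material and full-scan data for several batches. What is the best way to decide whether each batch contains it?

Search at two masses: [M+H]⁺ and that value minus 2.01565. Such amines oxidise readily, so [M+H−2H]⁺ may carry most of the signal, and a batch can look clean at the expected mass. For indapamide impurity C, the starting choice is 147.0917, backed by a weak 149.1073. Little is established for its relatives, so treat both candidates equally for any other compound.

Extract each within about ±0.003 Da. Run freshly dissolved authentic material in full scan at low collision energy, then select the ion with the best repeatable signal-to-noise ratio in spiked drug substance. The minor ion need not be visible near the detection limit.

Require a retention time match, because the lighter ion shares its formula with the protonated aminoindole degradant. Ideally, inject that compound too. Superimposable traces suggest oxidation after separation, whereas an additional peak suggests a second compound.

Verify that response and ion ratio stay constant with level, matrix and injection order. Where the amine is undetected, inspect [M+H−4H]⁺ as well. If drug cleavage is a concern, compare the complementary fragment with parent loss.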